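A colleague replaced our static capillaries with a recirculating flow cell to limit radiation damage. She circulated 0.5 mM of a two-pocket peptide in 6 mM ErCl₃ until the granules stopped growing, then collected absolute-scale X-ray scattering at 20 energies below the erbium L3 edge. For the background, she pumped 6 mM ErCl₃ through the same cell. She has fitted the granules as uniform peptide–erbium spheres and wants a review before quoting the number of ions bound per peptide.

Her number could be roughly ten times too high. The flow cell gives an excellent blank for the surrounding liquid, but any salt accumulated inside the granules survives subtraction, and her model assigns all of it to the peptide. Adding chloride for charge balance would still count every erbium as bound. She should refit with salt as its own component.

1. At each q, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R for the nonresonant, cross and resonant terms, using erbium's anomalous corrections f′ and f″. Confirm that I_R ≥ I_C²/I_S.

2. Use spheres with lognormal radii containing intermixed peptide·Erₓ, peptide-free ErCl₃ and water, at volume fractions φ₁, φ₂ and 1 − φ₁ − φ₂. This is the change that matters most.

3. Calculate each solute's number density, nᵢ = φᵢdᵢN_A/Mᵢ, from its mass density and formula mass, and convert to Å⁻³. With Zᵢ electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂). The metal density is n_Er = xn₁ + n₂.

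4. Fit I_S = Δρ²P, I_C = Δρ·n_Er·P and I_R = n_Er²P together. Here P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized sphere amplitude. Vary x, N, both densities, both fractions, the mean radius and the width.

5. Quote x, because n_Er/n₁ includes the salt.

6. Map chi-squared against x, refitting everything else within plausible bounds, and state how those bounds affect x. The phases share one form factor, so scattering cannot divide the metal uniquely.

7. Check that x times the aggregated peptide concentration stays within the erbium added. Pellet, wash and redisperse the granules, then measure erbium by ICP-OES and peptide by ultraviolet absorbance.

The salt phase is inferred and its support comes from one peptide, so she should prefer the pellet ratio if x is poorly constrained.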